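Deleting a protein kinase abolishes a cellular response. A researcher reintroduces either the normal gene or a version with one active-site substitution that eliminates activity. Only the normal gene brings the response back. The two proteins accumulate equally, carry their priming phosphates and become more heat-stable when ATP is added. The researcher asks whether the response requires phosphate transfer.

**1. Do these observations answer the question?**

No. A folded, primed mutant may still lack conformation-dependent functions. In PKCα, D463N and D463H are both inactive, yet the first binds ATP over 1,000 times less tightly than wild type and acts differently in cells, while the second imitates or outdoes wild type. Nucleotides stabilize both, so a single thermal shift is insufficient.

**2. What should be done next?**

Test at least two inactive substitutions for rescue beside wild type and vector, at equal protein levels. Obtain each Kd from an ATP titration and calculate occupancy as [ATP]/([ATP] + Kd), ignoring ADP. Assuming 2 mM ATP and a normal Kd of 5 µM, 100-fold weaker binding gives 80%, whereas 1,000-fold gives 29%. Occupancy is not a proven cause, and laboratories disagree about such mutants, so check each one's regulation in your own system.

**3. How should the outcomes be read?**

Any inactive rescuer shows that the response can occur without catalysis, though gain of function could supply a bypass. If all fail, including a normally regulated mutant, a catalytic requirement becomes more credible and merits testing by acute inhibition.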